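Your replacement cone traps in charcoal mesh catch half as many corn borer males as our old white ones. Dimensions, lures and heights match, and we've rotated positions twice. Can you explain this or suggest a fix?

My best bet is the charcoal mesh itself, since your rotations and matched setup rule out most other causes. I'd go back to white for any counts that drive spray decisions. The mesh could be costing you moths in three ways:

- Color is the likeliest. Corn earworm males seem to find bright traps more easily against foliage at night, and corn borers may too. Dark mesh also changes the light overhead as males move up into the collector. Try fitting a white top, then a white cone, or wrap both separately in white cheesecloth, leaving the entrance and funnel open. The gain varies, so check it against your white traps.
- The weave may differ. Tighter mesh can weaken the plume, while coarser mesh or loose seams can let moths out. Compare the fabrics against a light, close any gaps and check that the cone tip is fully open.
- New material may carry an odor, though this should fade. Rinse the traps in plain water and air them for several days.

To locate the problem, swap tops between a few white and charcoal traps, keep some unchanged, and rotate them through a week or two of good flight. If low counts follow the charcoal tops, replacing those may be enough. If they follow the cones, replace the whole trap with the white version or a wire Hartstack trap, which catches corn borers well despite its dull mesh but needs its own baseline.

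Until then, label the charcoal and wrapped counts separately. Doubling the charcoal counts gives only a rough guide and could miss the start of a flight.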